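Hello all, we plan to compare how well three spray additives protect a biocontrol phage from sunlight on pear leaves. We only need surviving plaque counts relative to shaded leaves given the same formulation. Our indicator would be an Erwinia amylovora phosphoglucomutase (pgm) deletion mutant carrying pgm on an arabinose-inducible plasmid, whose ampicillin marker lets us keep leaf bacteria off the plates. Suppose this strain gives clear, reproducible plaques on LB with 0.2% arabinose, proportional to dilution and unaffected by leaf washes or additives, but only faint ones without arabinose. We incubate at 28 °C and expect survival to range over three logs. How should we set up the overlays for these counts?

Your indicator gives clear plaques with arabinose and faint ones without it. That makes sense if restoring phosphoglucomutase restores surface sugars that the phage needs, although the counts do not depend on that explanation. What matters practically is that the lawn stays induced.

An ordinary overlay takes for granted that the host is susceptible throughout its growth. Yours is only fully susceptible with inducer, and arabinose added to the thin top layer alone would diffuse into the much larger base. Putting it in both layers solves that.

Could the cells consume the arabinose, lose the plasmid or express it unevenly? Any of these could blur plaques, but yours are already clear, reproducible and proportional to dilution. Interference from leaf washes or additives is likewise answered by your own observations.

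Might the engineered strain plate the phage less efficiently than a wild type? Possibly, but you are dividing sunlit counts by shaded counts for the same formulation, so a constant efficiency cancels. Changing hosts would gain little and cost you the ampicillin selection. The three-log range merely calls for several dilutions.

Sunlight does add one consideration, because bacteria can use visible light to repair ultraviolet damage in infecting phage. Uneven lighting of the plates could therefore shift apparent survival, though this is only a risk and is easily avoided.

I would keep this strain and use standard LB double-layer plates, with 0.2% arabinose and your usual ampicillin concentration in both layers. Grow the indicator to mid-log phase with both supplements, mix it with tenfold dilutions of each wash, and pour in soft agar cooled to about 45 °C. Incubate at 28 °C and count duplicate plates bearing roughly 30 to 300 plaques. My two precautions would be to plate each sunlit sample alongside its shaded partner using the same culture, and to keep the plates dark. I am confident that this will give you a fair comparison of the additives.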